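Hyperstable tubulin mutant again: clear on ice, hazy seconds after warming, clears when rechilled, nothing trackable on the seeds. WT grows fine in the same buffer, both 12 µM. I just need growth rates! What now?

Lower the mutant concentration a long way. Haze that forms on warming and clears on ice points to reversible assembly, so the protein is probably active and nucleating everywhere at 12 µM, leaving little free tubulin for the seeds.

1. Spin the mutant cold, at about 100,000 g for 10 minutes, to remove oligomers that act as nuclei. Remeasure the concentration and keep it on ice.
2. Try 0.5, 1, 2 and 4 µM on seeds in your usual buffer. Let the mix warm in the chamber and start imaging immediately. Block well and include BSA or casein, because surface losses matter at these concentrations.
3. Find the highest concentration that extends seeds with few free filaments. If all four are crowded, go lower, and if you jump from bare seeds to crowding, try the values in between.
4. Measure four or five concentrations within that window. Growth may be slow, so take a frame every 5 to 10 seconds for 20 to 30 minutes. Check that early and late rates agree, since slowing suggests depletion.
5. Plot rate against concentration for the mutant and for WT over its own working range. Compare the slopes, which give apparent on-rate constants, because WT may not grow at all where the mutant is trackable.

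If there is no clean window, remove any glycerol or PEG and bring magnesium down to about 1 mM, then try 25 to 30 °C. All of these discourage nucleation, but you'll need to repeat WT under the same conditions.

Should the seeds stay bare even as free polymer appears, look at the warm material by negative-stain EM, since sheets or spirals can also be cold reversible. If the seeds do extend but background hides the ends, grow for several fixed times, wash with warm buffer and image promptly. Provided the extensions survive the wash, length against time gives you a net growth rate.

If the pure mutant stays unmeasurable, try a 1:1 blend with WT, though this may not suit every mutant. Compare it with pure WT at matched total concentrations, low enough that the WT half, run alone, doesn't grow. Growth then shows that the mutant contributes. Report these as the blend's rates, since the effect needn't scale with the mutant fraction.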